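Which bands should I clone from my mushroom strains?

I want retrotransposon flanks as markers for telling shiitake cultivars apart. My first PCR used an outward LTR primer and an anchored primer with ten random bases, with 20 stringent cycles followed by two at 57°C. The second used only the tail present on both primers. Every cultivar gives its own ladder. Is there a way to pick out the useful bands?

Any sharp, reproducible band is a good candidate. It is tempting to dismiss these ladders as random-primer fingerprints, but those require two inefficient degenerate priming events. Your pre-enriched LTR flanks require just one, which probably explains why they win when low-temperature cycling is brief.

Stay at two such cycles. Run each starting primer by itself, reamplify, and clone bands unique to the pair. Should the random primer alone make ladders, drop to one cycle. I know of no validation in fungi, so check your clones for the LTR end beyond the primer.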